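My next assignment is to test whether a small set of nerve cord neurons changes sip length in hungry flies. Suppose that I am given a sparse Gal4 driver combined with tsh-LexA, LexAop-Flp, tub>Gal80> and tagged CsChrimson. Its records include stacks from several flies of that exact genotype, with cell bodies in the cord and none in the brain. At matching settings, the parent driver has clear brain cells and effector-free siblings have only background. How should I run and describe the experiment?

I know that a tsh intersection can keep some brain expression. The Trh-Gal4 version labels a few lateral subesophageal and posterior lateral protocerebral neurons, and those cells have to share the credit for its longer sips. The mistake there would be to name the cord on the strength of the genetic design while labeled cell bodies sit in the head.

Do I have any such cells to account for? The stacks answer that. They show the effector I will stimulate, in the genotype I will test, across several animals. The parent driver demonstrates that those settings pick up brain neurons, and the siblings establish the background. With those controls working, the empty brains are meaningful. There is no detectable brain group to name or to block.

So the ordinary experiment is the right one. I will starve the flies equally, record sips with and without light, and run the usual genetic controls alongside them. I will describe the line as restricted to the ventral nerve cord within detection limits, and attribute any activation effect to its labeled cord neurons.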